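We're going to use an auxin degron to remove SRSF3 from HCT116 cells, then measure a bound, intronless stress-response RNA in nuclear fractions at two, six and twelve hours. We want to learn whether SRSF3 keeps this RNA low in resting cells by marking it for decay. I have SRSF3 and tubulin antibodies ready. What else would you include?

Get antibodies to RBM7, ZCCHC8 and MTR4, and blot them at every time point. Together they form NEXT, which feeds nuclear RNAs to the exosome. Depleting SRSF3 by siRNA can bring them down too, so a bound RNA may accumulate without being a direct target. It isn't known whether rapid degradation in your cells does the same, which is why I'd look.

Run equal protein beside dilutions of untreated lysate, keeping tubulin as your loading control. From the same harvests, measure the NEXT substrate proEXT1 by nuclear RT-qPCR, relative to GAPDH and untreated cells. In parallel, knock down the exosome subunit RRP40, with its own control siRNA, to confirm that you can see proEXT1 rise.

Provided that control works, read your RNA as usual at times when SRSF3 is gone but proEXT1 and all three subunits are unchanged. Wherever those conditions fail, report direct targeting and loss of machinery as open alternatives. Base any claim that SRSF3 marks this RNA on decay measured while NEXT is still intact.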